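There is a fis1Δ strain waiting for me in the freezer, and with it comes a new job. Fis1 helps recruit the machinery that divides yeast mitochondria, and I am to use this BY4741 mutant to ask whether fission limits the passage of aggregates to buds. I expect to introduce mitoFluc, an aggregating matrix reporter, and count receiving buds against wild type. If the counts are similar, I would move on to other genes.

I need to see the mitochondria before moving on. With mitoFluc in BY4741, deleting another fission gene, DNM1, leaves aggregates mainly in nets and reduces inheritance. Removing the fusion gene FZO1 too keeps tubules and pushes inheritance above wild type. I cannot assume that fis1Δ shares this inheritance pattern, but if it does, a good retention score could make me dismiss fission too early.

I will therefore image the reporter with a mitochondrial marker in wild type and fis1Δ, noting where aggregates sit and which buds get them. If the mutant is tubular, I will use it alone. If it has nets, my first attempt will be fis1Δ fzo1Δ, with the reporter integrated last and tubular shape confirmed by imaging.

I will score the proportion of all buds receiving any aggregate, then compare mothers with equal aggregate counts to see whether number explains a difference. If I need the double mutant, I will report both strains and describe its result as the loss of fission and fusion together.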